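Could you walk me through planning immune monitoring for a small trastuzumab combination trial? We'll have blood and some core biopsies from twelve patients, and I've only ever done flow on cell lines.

Build the plan around one question, such as whether the combination activates NK cells, and compare each patient with their own baseline. Twelve patients will only reveal large, consistent changes.

I'd collect 20 to 30 ml of heparinised blood before treatment, at 24 to 48 hours, before cycle two and at response assessment. Run fresh whole blood for absolute counts, and freeze PBMCs within a consistent four hours or so. Bank plasma from a separate EDTA tube.

Start with viability, CD45, CD3, CD4, CD8, CD19, CD14, CD56, CD16, CD69, HLA-DR and Ki-67. Unlike cell lines, PBMCs need Fc blocking and FMOs for dim markers. Thaw all of a patient's visits together, alongside a reference donor. CD16 falls with delays and thawing, so measure it fresh too. For function, add a CD107a assay against trastuzumab-coated SK-BR-3 cells after an overnight rest.

Take two or three cores at baseline and around week three, from the same lesion. Prioritise formalin fixation for TIL scoring, HER2 and immune staining, and freeze one for RNA. Cores yield few cells, so reserve flow for spare tissue.

Rehearse everything on three healthy donors with your flow core, or use a central laboratory if same-day processing is unreliable. Record steroid premedication, which distorts counts, and include FCGR3A genotyping in the consent.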